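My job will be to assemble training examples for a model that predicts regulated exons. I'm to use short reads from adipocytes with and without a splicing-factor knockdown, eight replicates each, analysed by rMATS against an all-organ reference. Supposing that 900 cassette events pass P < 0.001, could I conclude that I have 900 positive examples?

These labels would come from testing entries in a reference much broader than the sample. Such a test measures change and assumes existence. An entry that isn't present can pass, probably by drawing counts from a real one that it partly matches.

Some of my cassettes might join exons as only another organ does. I'd then be teaching the model from splicing choices that adipocytes never make.

So I would have 900 candidates. With rMATS templates coming from the annotation, unexpressed isoforms can raise the total through both real and absent structures, and my cutoff can't eliminate all the absent ones. Before labelling, I'll check each path against adipocyte long reads if available. Otherwise I'll pool the conditions and require split reads for skipping and for both sides of inclusion, individually. As that rule is unvalidated, I'll test some retained events by RT-PCR.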